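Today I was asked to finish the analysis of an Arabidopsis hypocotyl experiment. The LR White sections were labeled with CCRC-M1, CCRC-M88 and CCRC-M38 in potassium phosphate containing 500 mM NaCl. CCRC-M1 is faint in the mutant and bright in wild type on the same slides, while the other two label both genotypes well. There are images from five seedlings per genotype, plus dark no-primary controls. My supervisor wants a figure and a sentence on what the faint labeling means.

My first question is whether the procedure could have made one antibody look weak. A buffer with 500 mM NaCl can do that to rat LM and JIM antibodies, which is why they are better washed, and their secondary diluted, at 100 mM. Every antibody here is a mouse CCRC antibody in its customary buffer, however, so that problem does not apply. CCRC-M1 also labels wild type brightly on the same glass, which shows that the primary and secondary both work. I will keep the protocol and analyze the images normally.

1. I will confirm from the image records that exposure and gain match between genotypes for each antibody, and that the bright walls are not saturated.
2. I will check that the sections come from comparable positions along the hypocotyl, and exclude folds and tears by the same rule for both genotypes.
3. I will outline equivalent walls without relying on the CCRC-M1 signal, so that dim walls are not overlooked.
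4. I will measure mean wall intensity and subtract the corresponding no-primary value.
5. I will average sections within each seedling and compare genotypes using seedlings as the replicates. Each antibody gets its own comparison, since brightness is not on a common scale across antibodies.
6. I will show paired images with identical display settings, plot the individual seedling values, and give the buffer in the methods.

If the measurements bear out the images, my sentence will say that the mutant has less accessible CCRC-M1 epitope, which is associated with fucosylated xyloglucan. I will not claim that it has less xyloglucan, because altered substitution or masking could give the same appearance. Wall analysis could address that later, but the figure can be made from the slides we have.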